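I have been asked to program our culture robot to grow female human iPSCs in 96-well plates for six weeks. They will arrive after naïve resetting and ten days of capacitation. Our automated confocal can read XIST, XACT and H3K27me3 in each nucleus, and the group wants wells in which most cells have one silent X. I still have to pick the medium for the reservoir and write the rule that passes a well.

I will load E8. Continuing Wnt inhibition with XAV939, Activin A and FGF2 is tempting, but XIST fades faster in that medium and can vanish within about seven weeks. My classifier should call erosion when a nucleus has lost both its XIST cloud and its H3K27me3 domain and shows biallelic XACT. Counting XACT spots alone would reject good wells, because a freshly silenced X can still express it. Support for the medium choice is limited, and E8 only delays erosion, so I will image at baseline, week three and harvest.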